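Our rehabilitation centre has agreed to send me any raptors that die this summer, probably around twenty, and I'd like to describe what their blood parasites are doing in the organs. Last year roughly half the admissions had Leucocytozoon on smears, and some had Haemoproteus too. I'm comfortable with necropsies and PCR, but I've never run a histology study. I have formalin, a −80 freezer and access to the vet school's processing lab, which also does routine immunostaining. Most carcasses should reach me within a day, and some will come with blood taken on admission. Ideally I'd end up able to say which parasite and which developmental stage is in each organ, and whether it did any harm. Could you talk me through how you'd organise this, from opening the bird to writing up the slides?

Take matched fixed and frozen samples from every bird, then use H&E for stage and damage, PCR for lineage, and in situ hybridization (ISH) to identify the genus in the tissue. Arrange ISH now, externally if necessary, because routine immunostaining won't distinguish these parasites.

Have carcasses chilled, never frozen, and follow avian influenza precautions. Record time since death and any antiparasitic treatment. Sample heart, lung, liver, spleen, kidney, brain, skeletal muscle, gizzard, marrow and any lesions. Fix 5 mm slices in ten volumes of 10% neutral buffered formalin for 24 to 48 hours, as prolonged fixation weakens ISH. Freeze matching pieces at −80, cleaning instruments between organs, and make lung and liver impressions for Giemsa.

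Request 3 to 4 µm sections with adjacent spares on charged slides. Screen blood and tissues with PCR that separates Leucocytozoon from Haemoproteus and Plasmodium, and sequence positives. Run genus-specific ISH with controls on positive birds, even when H&E looks clean, since small meronts are easily missed.

Record meronts, megalomeronts and circulating gametocytes separately, with sizes, host cells and tissue-stage counts per mm². If an apparent Leucocytozoon megalomeront shows no enlarged host nucleus at several levels, it could be ordinary meronts plugging a vessel. Record it as an intravascular cluster if smooth muscle actin staining of the wall agrees with vascular anatomy (a cellular lining, luminal erythrocytes, branches), and otherwise leave the stage undetermined.

Grade necrosis, haemorrhage and inflammation from 0 to 3, ideally blind and with a pathologist. Attribute harm only where lesions track the parasites, using uninfected birds for comparison. Write it up as a case series, and expect some smear-positive birds to show no tissue stages.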